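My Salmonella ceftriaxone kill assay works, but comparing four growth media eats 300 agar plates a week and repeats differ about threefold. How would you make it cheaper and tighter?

Switch to spot plating. Make tenfold dilutions in a 96-well plate (20 µL into 180 µL, with fresh tips at each step) and spot 10 µL onto well-dried square plates with a multichannel. Eight samples at six dilutions fit on one plate, which should cut you to roughly 30 to 50 plates a week with duplicates. Count spots holding about 3 to 30 colonies, or tilt the plate to run them into tracks for larger, more precise counts.

The threefold scatter most likely comes from the cultures' state at dosing, since ceftriaxone killing depends on growth rate. Pregrow in each test medium, dilute at least 1:1,000, and dose at the same low OD with fresh drug. Run all four media together on three separate days, normalising each to its own time zero.

Drug carryover is the next suspect, and shows as undiluted spots yielding fewer colonies than the dilutions predict. For those samples and sparse late ones, wash 1 mL twice and spread it all, or filter and rinse it.

To locate the noise, plate two independent dilution series from each of three cultures. Disagreement within a culture points to mixing or plating, while disagreement between cultures points to growth. If only days differ, compare media within each day.

Damaged survivors, especially from minimal medium, can die on rich agar, which may distort differences between media. Check once by also counting washed, treated samples by most probable number, growing replicate dilution series in each culture's own medium. Liquid counts are noisier, so switch only if their ratio to colonies clearly differs between media.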